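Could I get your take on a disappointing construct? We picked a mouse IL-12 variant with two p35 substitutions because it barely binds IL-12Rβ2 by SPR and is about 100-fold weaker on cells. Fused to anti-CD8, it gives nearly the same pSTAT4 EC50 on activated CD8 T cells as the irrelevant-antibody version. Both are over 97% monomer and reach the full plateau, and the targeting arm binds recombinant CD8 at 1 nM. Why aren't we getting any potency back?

Most likely your variant still binds cells well despite the SPR result. Intact p40 probably anchors it through IL-12Rβ1, so a second anchor does little for poor IL-12Rβ2 recruitment.

To check, titrate untargeted variant and wild type on activated T cells by flow, detecting a shared tag or Fc and subtracting background on receptor-negative cells. If binding is similar, restore p35 and weaken p40 binding to IL-12Rβ1. Choose variants that lose most cell binding but still signal at high concentrations, then retest rescue. Single p35 mutants are a fallback, since milder changes may behave differently.

Also check that the fusion engages CD8 on cells, since recombinant CD8 binding doesn't establish that. Confirm species, CD8α versus CD8β, and allele specificity, and exclude competition from isolation or staining antibodies. Then titrate with and without excess parental anti-CD8, including a brief pulse and wash to favor retained protein.

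If the antibody binds and the variant alone barely does, suspect geometry. Try a longer flexible linker, another fusion position or a membrane-proximal epitope.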